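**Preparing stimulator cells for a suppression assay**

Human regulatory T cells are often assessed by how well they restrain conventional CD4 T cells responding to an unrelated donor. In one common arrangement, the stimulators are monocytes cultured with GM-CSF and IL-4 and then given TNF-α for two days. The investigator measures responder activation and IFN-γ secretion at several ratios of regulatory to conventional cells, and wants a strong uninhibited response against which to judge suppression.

The strength of that response depends partly on what accompanies the TNF-α. Adding it to the existing culture leaves IL-4 in place, and IL-4 opposes this route of maturation. The resulting stimulators carry less CD86 and HLA-DR, and may elicit only a third to a half as much IFN-γ.

Remove the IL-4 completely when differentiation ends. Collect all the cells, floaters included, pellet them, and wash two or three times in a large volume of cytokine-free RPMI. Culture them for 48 hours in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. They remain viable dendritic cells throughout. Exchanging part of the medium is unlikely to suffice, since even 1 ng/mL IL-4 depresses the maturation marker CCR7.

Assess the stimulators with CCR7 and CD25 as well as CD83, because IL-4 favors cells that display only the last of these.

The evidence comes from a single laboratory's serum-containing cultures, and donors differ. When establishing the assay, therefore, mature a portion of each donor's cells with IL-4 and compare the responses obtained without regulatory cells.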